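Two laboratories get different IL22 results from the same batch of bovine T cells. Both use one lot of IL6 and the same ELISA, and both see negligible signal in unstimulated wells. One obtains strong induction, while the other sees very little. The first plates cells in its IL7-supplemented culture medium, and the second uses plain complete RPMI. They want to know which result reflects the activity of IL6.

A baseline-subtracted reading still contains any interaction between the stimulus and the medium. IL7 may enhance IL6-driven IL22 without lifting the baseline, although this needs verifying in cattle. Wash one batch free of IL7 and run vehicle and a nonsaturating IL6 dose, each with and without IL7 restored. The rise without IL7 estimates what IL6 does unaided, and any reproducible extra rise with IL7 suggests synergy. Before accepting that, normalize to live counts and verify that deprived cells answer a known inducer, because poor survival creates the same discrepancy.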